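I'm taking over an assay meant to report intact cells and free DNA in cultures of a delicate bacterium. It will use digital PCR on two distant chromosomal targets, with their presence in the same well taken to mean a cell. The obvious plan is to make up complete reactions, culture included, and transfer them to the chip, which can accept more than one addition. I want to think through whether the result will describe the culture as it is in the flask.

The chip can only report what reaches its wells, so the time in the reaction tube matters. PCR reagents lyse N. gonorrhoeae, and I have no grounds for treating my organism as exempt. If it breaks there, I'd expect its DNA to spread out, giving me too few cells and too much free DNA. Being quick would buy a shorter exposure, which may or may not be short enough.

I can avoid that interval. I'll dilute the culture in fresh medium until most wells will be empty, load it alone, follow with PCR mix and seal at once with oil. Culture supernatant will show me what free DNA looks like. For cultured gonococci this order gives double-positive counts that fit the input, with very few from supernatant. That makes it a reasonable starting point, without telling me that it outperforms a fast premix.

So I'll divide one culture and run both orders in replicate at the same input. If premixing lowers the doubles or raises the singles, it is distorting my counts. I'm writing the protocol as cells, then mix, then oil.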